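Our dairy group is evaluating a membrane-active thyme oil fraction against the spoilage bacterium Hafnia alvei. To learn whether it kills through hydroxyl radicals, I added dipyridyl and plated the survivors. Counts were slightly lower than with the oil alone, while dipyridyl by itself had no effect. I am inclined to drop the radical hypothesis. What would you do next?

Plate counts cannot reveal whether chelation suppressed radicals. With a membrane-active agent, an innocuous dipyridyl dose can instead raise radical signal, DNA breakage and killing. This is not universal, since it protects against some plant compounds, so check yours.

In three independent cultures, pair oil or solvent with 0, 250 and 500 µM dipyridyl. Measure counts and hydroxyphenyl fluorescein fluorescence, including unstained samples. Failed rescue stays inconclusive unless the chelator brings the oil's signal down to baseline. Then compare aerobic and anaerobic killing without chelator. Equal killing means reactive oxygen is dispensable.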